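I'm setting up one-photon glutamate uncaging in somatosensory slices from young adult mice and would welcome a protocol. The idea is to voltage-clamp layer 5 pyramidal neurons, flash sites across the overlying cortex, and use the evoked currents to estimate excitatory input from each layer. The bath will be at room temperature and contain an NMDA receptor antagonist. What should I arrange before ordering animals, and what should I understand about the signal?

Order PV-Cre mice, so that you can record each map with and without parvalbumin (PV) interneuron activity. Released glutamate engages these fast inhibitory cells too. With them active, you should expect to detect only about two thirds of the layer 2/3 and layer 4 input that shows up when they are suppressed.

1. Deliver a Cre-dependent eNpHR3.0 virus 2–4 weeks before recording, and make sure the label covers your mapping area. Only around half of PV cells will express it even close to the injection, so suppression is partial.
2. Find a full-field 593 nm intensity that eliminates flash-evoked spikes in labeled cells. Turn it on 7 ms before uncaging and off 60 ms afterward. Bath GABA-A antagonists are a poor substitute, as they can make slices epileptiform.
3. Map every neuron both with that light and without it. Reasonable settings, with no proven advantage over others, are 50 µM D-AP5 and a holding potential near chloride reversal, roughly −60 mV.
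4. Add up excitatory currents (EPSCs) with onsets 3–25 ms after the flash, and deduct expected spontaneous activity.
5. Verify that the EPSC rate settles to baseline within about 10 ms, consistent with mainly monosynaptic input.

Why does inhibition shrink the map? The reduction itself is established, but its mechanism is less certain. Most likely, PV cells keep excitatory neurons near the flash from firing. They may also mask EPSCs in an imperfectly clamped cell. To investigate, interleave light and dark trials while counting cell-attached spikes from several presynaptic excitatory neurons, flashing on and around their somata at mapping power. More spikes show suppressed firing, without excluding a clamp problem. If only EPSCs increase, suspect the clamp and improve it.

Neither result changes the plan, because silencing helps either way. The larger map isn't proven closer to true connectivity, so present both maps for each layer.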